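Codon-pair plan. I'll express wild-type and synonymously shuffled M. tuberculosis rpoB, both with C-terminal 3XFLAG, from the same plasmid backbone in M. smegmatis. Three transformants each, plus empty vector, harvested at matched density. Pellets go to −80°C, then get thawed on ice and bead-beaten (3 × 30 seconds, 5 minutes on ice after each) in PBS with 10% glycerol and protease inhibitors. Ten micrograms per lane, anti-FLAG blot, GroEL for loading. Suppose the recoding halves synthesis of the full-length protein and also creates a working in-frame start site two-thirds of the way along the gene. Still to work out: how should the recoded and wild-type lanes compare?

The tag is C-terminal, so anything initiated in frame inside the gene will carry FLAG. RpoB is roughly 1,170 residues, or about 130 kDa. A start two-thirds of the way along gives the last 390 or so residues, roughly 46 kDa with the tag.

Could a band that size just be a breakdown fragment? C-terminal fragments would also carry FLAG, but both genes encode the same amino acid sequence, and both sets of pellets get the same cold lysis with inhibitors. Ordinary proteolysis should therefore give matching fragments in both, and fainter ones in the recoded lanes, which have half as much parent protein. To mimic the new product, recoding would have to alter folding enough to create a new cleavage at just that position. That is too remote to change the prediction.

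After normalising to GroEL, the wild-type lanes should show a strong band at about 130 kDa. **The recoded lanes should show the same band at about half the intensity, plus a distinct band near 46 kDa that wild type lacks.** This should hold in all three transformants, with neither band in the empty-vector lane and similar GroEL throughout.

The small band's intensity will depend on the strength of the internal start and the stability of its product, so it need not make up the missing half. I'll quantify the two bands separately, using only the upper one for full-length yield.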